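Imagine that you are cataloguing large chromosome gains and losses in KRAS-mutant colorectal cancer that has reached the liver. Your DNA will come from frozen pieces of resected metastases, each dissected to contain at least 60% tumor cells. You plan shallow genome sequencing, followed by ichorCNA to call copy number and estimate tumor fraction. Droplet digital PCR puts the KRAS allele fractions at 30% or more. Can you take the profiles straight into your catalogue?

Use the standard analysis, with settings suited to tumor tissue, and read the profiles as you normally would.

You may remember that this same pair of assays needs more thought in blood. In plasma from patients with this disease, some samples test negative for the mutation yet score above 5% by ichorCNA. And when tumor DNA is sparse, the scores stop falling at around 5% in some datasets, though not in many others. There you would measure background with healthy and low-burden plasma, then pursue conflicting results with another tumor marker.

Now look at what is in our tubes. It is dissected tumor, and most of the cells are malignant. At 60% purity, losing one copy of a chromosome arm from an otherwise diploid genome lowers its read depth by about 30%. That is a large signal, far from the lower limit of the software. Every specimen is also strongly mutation-positive, so we have no negative result to explain.

Sequence the pieces, call the gains and losses, and build the catalogue.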